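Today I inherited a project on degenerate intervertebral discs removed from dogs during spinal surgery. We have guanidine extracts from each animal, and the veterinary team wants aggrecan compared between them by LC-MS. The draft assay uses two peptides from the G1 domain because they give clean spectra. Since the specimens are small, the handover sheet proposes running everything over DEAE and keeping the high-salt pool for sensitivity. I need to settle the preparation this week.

A molecule reaches the high-salt pool because of its glycosaminoglycan chains. Aggrecan's N-terminal G1 domain can be cut away from the chain-rich region, and degenerate discs are likely to contain such fragments. I could therefore discard much of what my two peptides measure and get less signal than I started with.

At equal loading and comparable response, the pool-to-extract ratio is about f/p, where f is the recovery of molecules containing my peptide and p is total protein recovery. If I kept a fifth of the protein but a tenth of the G1, my signal would halve. A net G1 loss is expected in aneurysmal aorta, but that rests on limited evidence, so discs need their own pilot.

1. I will dialyse a few extracts into 150 mM NaCl buffer at pH 7.5 and save an aliquot of each. That aliquot is my essential reference.
2. I will run the gradient and keep the flow-through, the early peak at roughly 250–600 mM and the late peak at 650–900 mM. Absorbance at 280 nm and dimethylmethylene blue will set the actual cuts.
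3. I will deglycosylate and trypsinise everything alike, then inject equal peptide amounts.
4. I will sum intensities in 50-residue bins and plot log2(late peak/extract) along the domains, since a protein total could hide opposite changes. Samples are matched by dog, so I will use repeated-measures ANOVA with Bonferroni correction. Coverage will be sparse where the chains attach.
5. I will immunoblot for G1. Small fragments in the extract and early peak, with large species and decorin in the late peak, would show that the column worked and separated the fragments.

Total extractable G1 will come from unfractionated extract. For chain-bearing aggrecan, I will test C-terminal G3 peptides beside G1 in the late peak and report them separately, because G3 can also belong to fragments.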